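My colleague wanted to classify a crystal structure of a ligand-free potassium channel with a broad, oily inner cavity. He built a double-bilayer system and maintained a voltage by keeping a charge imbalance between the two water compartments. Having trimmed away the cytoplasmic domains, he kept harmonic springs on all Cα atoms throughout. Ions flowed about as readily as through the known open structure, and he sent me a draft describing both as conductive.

My review was that the springs leave this conclusion unsupported, however the voltage is generated. Closure by dewetting can depend on a small inward shift and turn of the pore helices. Mobile side chains cannot accomplish that while their Cα atoms are pinned, so a closed channel may carry an open-sized current.

I asked him to keep the springs only for about 50 ns of cavity filling. Both structures should then spend at least 200 ns completely free, with no charge imbalance, until water counts, cross-pore distances, side-chain orientations and hinge hydrogen bonds stop drifting. He can then restore about 300 mV in 1 M KCl for five to ten free replicas of roughly 1 µs, dividing net transported charge by time. Because the two bilayers experience opposite voltages, he should compare channels at matching polarity.

A non-conducting verdict requires much less water and much less current than the open reference. Any narrowing should be small, reproducible, specific to the ligand-free protein and compatible with an intact tetramer. The draft should describe the crystal and relaxed conformations separately.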